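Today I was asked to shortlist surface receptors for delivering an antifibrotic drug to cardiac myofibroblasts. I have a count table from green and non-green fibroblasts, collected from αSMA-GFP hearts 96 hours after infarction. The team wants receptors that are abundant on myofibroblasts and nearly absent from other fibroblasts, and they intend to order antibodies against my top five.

A quick ranking could discard our best receptors for appearing in the non-green cells. This early, the reporter probably misses around four-fifths of αSMA-positive cells, even though the green ones are mostly real, so a perfectly specific receptor would show up in both columns. That estimate is thinly supported, so I will request a matched GFP and αSMA co-stain. If over roughly a tenth of dark fibroblasts contain αSMA, I need profiles sorted on the protein, or from a validated later day if that suits our dosing, before anyone orders antibodies.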